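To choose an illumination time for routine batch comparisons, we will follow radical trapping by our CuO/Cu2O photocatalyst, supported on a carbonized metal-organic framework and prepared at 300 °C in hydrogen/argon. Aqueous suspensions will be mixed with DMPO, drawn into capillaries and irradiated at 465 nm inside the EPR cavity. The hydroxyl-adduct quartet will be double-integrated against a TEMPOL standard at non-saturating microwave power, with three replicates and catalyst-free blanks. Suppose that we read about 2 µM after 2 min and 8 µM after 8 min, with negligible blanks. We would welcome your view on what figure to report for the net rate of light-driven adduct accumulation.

Your two readings give a slope of 6 µM over 6 min, and the line extrapolates to zero when the light comes on. Whether that slope belongs to the light depends on what your comparisons leave unmatched.

The blank lacks the catalyst, so it rules out appreciable DMPO impurities or photolysis but cannot reveal dark copper chemistry. Cu(II) can promote water addition to DMPO, and Cu(I) can activate oxygen, both yielding the same quartet. However, a fixed background or an initial burst would cancel in the slope. Only continuing dark production, at a few tenths of a micromolar per minute, would matter much. That would also run during mixing, loading and tuning, so a few minutes of handling should leave an offset of roughly 1 µM or more. Your zero intercept argues against this, though two points cannot exclude it. One catalyst-containing capillary followed with the lamp off would check it directly.

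The TEMPOL standard also lacks the solid, and conductive carbon could lower the cavity Q, causing an underestimate that would not cancel in the slope. Material treated at 300 °C is unlikely to be very conductive, though, and water should dominate the microwave loss in a dilute suspension. With aqueous TEMPOL in matching capillaries, I would expect little error. Double integration handles the different line patterns, provided you subtract any broad copper or carbon background.

I would report about 1 µM per minute of net DMPO-OH accumulation over 2 to 8 min, stating the catalyst loading, DMPO concentration and illumination conditions. This already includes adduct decay, so it should not be called the hydroxyl radical production rate. About 5 min, giving roughly 5 µM, is a sensible time for batch comparisons.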